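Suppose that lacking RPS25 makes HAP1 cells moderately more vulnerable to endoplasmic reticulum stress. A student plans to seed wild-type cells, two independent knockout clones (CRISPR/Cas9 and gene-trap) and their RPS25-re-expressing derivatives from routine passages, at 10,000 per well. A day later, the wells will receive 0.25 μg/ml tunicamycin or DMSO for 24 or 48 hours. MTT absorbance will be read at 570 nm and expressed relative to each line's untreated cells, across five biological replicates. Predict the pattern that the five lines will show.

I first wonder whether the clones differ in more than RPS25, since HAP1 cells readily become diploid and cloning can capture chromosome changes. To mislead me, though, those changes would have to shift sensitivity similarly in two independently made knockouts. Each re-expressing derivative should also largely share its parent's karyotype, so rescue tests this directly. Aneuploidy is more likely to produce a small difference between clones than to determine the pattern.

Next I consider what else the reagents do. DMSO at a typical 0.1% or less should do little, and the vehicle wells cover it. The cells have a day to recover from trypsin and attach. Tunicamycin slows division and can weaken adhesion as well as kill, so I would read MTT as remaining metabolic activity.

The well surface also limits growth. Assuming a 96-well plate, 10,000 cells could become roughly 100,000 or more by the last reading, so untreated wells may approach confluence and flatten the MTT response. That would inflate relative viability most in the fastest-growing lines, probably wild type and the rescues. It could alter the size of the 48-hour gap, but is unlikely to reverse it.

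Given the assumed vulnerability, I expect tunicamycin to lower the signal in all five lines, with both knockouts falling moderately further than wild type. Each re-expressing derivative should sit above its parent knockout, at or towards the wild-type level. Differences should be modest at 24 hours and probably clearer at 48.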